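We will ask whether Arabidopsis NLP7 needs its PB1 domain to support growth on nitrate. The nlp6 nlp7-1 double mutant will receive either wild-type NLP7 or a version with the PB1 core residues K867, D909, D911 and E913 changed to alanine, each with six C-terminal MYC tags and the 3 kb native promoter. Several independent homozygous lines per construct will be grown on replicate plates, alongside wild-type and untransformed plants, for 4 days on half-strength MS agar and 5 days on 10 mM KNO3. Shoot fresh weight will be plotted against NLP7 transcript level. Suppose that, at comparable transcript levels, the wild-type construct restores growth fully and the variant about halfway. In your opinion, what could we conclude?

The comparison rests on two transgenes that differ only at four residues. They share the promoter, tag and mutant background, and full rescue by the wild-type construct shows that the tagged protein works. Plotting several independent lines against transcript level also deals with the most obvious alternative, that the variant happened to land in poorly expressed insertion sites.

Equal transcript does not guarantee equal protein, however. If the substitutions destabilised NLP7, partial rescue could reflect a shortage of protein. That would require a loss large enough to make NLP7 limiting throughout the expression range compared. These residues form the charged faces through which PB1 domains bind each other, and replacing such surface residues with alanine usually preserves the fold. Severe destabilisation is therefore the less likely explanation, and an anti-MYC blot of the existing lines would check it directly.

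The remaining growth also needs interpreting. It could come from residual PB1 binding, including binding to other NLP family members still present. Yet removing both the conserved lysine and the acidic cluster disables both faces of the domain, so little canonical interaction should survive. The nitrate-sensing region and the RWP-RK DNA-binding domain remain intact, which offers a simpler explanation for partial activity. Growth supported by other NLPs alone is already counted in the untransformed double mutant.

The reasonable conclusion is that NLP7 needs an intact PB1 interaction surface to support full growth on nitrate under these conditions, while retaining substantial function without it. Loss of PB1-mediated protein interactions is the likeliest cause, and comparable protein levels would strengthen that reading. The result would not identify the relevant partner or show that the whole domain can be deleted. Nor would halfway rescue imply half the transcriptional activity, since shoot weight need not scale linearly with target gene expression.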